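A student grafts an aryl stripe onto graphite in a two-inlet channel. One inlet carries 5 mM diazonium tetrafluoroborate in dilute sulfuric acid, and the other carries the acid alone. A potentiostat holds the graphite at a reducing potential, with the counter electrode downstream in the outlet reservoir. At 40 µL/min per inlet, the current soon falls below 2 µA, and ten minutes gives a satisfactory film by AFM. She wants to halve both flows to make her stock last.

Question 1. When can slowing the flow sharply reduce aryl grafting through a side reaction, and does that apply here?

Answer. It can happen when a byproduct consumes the reactive intermediate. With iodide as the activator, iodine forms alongside the aryl radicals and apparently removes more of them as residence time grows. Thickness then peaks at an intermediate flow, which has to be located by testing on both sides. Here, the second stream contains only acid, and the electrode supplies the electrons. Reduction releases nitrogen, which does not trap the radicals, and anything made at the counter electrode is carried away. There is no source of iodine, so she has no reason to search for that peak.

Question 2. How should she decide whether the lower flow is adequate?

Answer. An ordinary comparison of supply and consumption will do. Supply is concentration multiplied by flow, so 5 mM at 20 µL/min delivers 100 nmol/min. Consumption is current divided by the Faraday constant, taking one electron per diazonium ion. A current of 2 µA corresponds to (2 × 10⁻⁶ × 60)/96,485 mol/min, or about 1.2 nmol/min. After the initial burst, she therefore uses only about one percent of what enters. Delivery to the surface will be somewhat slower at first, but later growth is mainly limited by electron transfer through the insulating film. She can expect a similar thickness.

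Question 3. What should she do at the bench?

Answer. She should set both pumps to 20 µL/min, keeping their ratio so that the boundary between the streams stays in place. She should retain the same potential, concentration and ten-minute duration. She can then make her routine AFM step measurement at the usual position, away from the stripe's edge, which diffusion may blur slightly more. If the height meets her specification, she can adopt the setting and use 200 µL of stock per sample instead of 400 µL.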